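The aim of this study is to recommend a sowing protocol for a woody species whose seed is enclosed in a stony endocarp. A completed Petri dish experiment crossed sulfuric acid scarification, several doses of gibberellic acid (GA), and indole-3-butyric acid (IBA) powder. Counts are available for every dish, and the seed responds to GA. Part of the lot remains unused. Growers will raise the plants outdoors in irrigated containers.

The recommendation will rest on seedling yield in production containers. Simply adopting the best dish treatment could select a hormone soak that fails in soil and discard steps that succeed there together. Irrigation may leach GA before enough enters an intact stone, while powder that molds in wet dishes may be harmless in draining soil.

1. **Set doses.** We will use the dishes to choose concentrations and an acid time for this species. We will inspect individual combinations, since opposing effects can cancel in an average.
2. **Retain every component.** The container treatments will be untreated seed, acid, GA, IBA, acid plus GA, and all three. The full combination stays even if its ingredients looked useless or harmful in dishes. This is the plan's most important commitment.
3. **Allocate seed.** About 70 seeds will be randomly assigned to each treatment, enough to reveal large differences.
4. **Treat in order.** Acid comes first because it would degrade the hormones. Using acid protection, we will scarify, neutralize, wash and dry. We will then soak in GA, drain and dry. IBA goes on last so that soaking cannot remove it.
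5. **Grow normally.** Seeds will be sown singly in randomly positioned containers with the growers' usual soil and watering. Counts will continue for at least two months, since emergence can lag weeks behind dish germination.
6. **Model yield.** We will analyze live seedlings per seed sown by binomial regression. For treatments run in both places, we will fit logit(p) = treatment + setting + treatment × setting, noting that the trials ran separately.
7. **Decide.** We will choose on container performance, comparing acid plus GA with the full combination to judge whether IBA is needed. If nothing emerges, we will test viability first.

Evidence for such reversals is limited, their mechanism is untested, and some species need only scarification. The container comparison will show what this species requires.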